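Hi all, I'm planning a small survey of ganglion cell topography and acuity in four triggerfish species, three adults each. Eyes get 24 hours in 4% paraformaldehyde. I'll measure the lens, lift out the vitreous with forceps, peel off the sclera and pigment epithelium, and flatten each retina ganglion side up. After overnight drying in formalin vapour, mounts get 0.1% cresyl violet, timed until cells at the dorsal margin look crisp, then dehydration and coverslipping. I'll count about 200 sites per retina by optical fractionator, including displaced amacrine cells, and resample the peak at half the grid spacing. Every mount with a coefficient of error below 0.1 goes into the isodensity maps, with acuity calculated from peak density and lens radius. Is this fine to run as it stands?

Most of this is sound, so let's see where a wrong number could get through. Drying and dehydration can shrink tissue, but a retina stuck to its slide generally shrinks little in area, mostly at the edges and cuts. Including displaced amacrine cells inflates density, but that is an accepted choice if we describe acuity as an upper estimate. About 200 sites with finer sampling at the peak is reasonable, and three adults per species will do for a descriptive survey.

The staining endpoint needs more thought. We are judging it at the dorsal margin and assuming that this stands for the whole retina. The margin is usually thin, with well separated cells, whereas the peak is likely to have small, crowded cells, possibly in several tiers. Forceps may also clear the edge better than the centre, leaving a film of vitreous that slows dye entry or adds background. We could then have crisp cells at the margin and faint or inseparable ones exactly where we need the acuity count. I can't say that will happen, but nothing in the protocol would catch it.

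Would the coefficient of error protect us? It measures sampling precision, so a mount in which we consistently miss central cells can still come in below 0.1. Halving the grid spacing just samples the same poorly visible cells more often. Because acuity scales with the square root of density, missing 30% of the cells would lower it by about 16%, and could also flatten or shift the peak on our maps.

So I would run it with a changed staining check. We should judge the stain in the densest region, focusing through the full ganglion cell layer before coverslipping and restaining or differentiating as needed. We should then admit a mount only if cells are individually resolvable across the retina, whatever its coefficient of error. With that, I'm fairly confident the survey will give us dependable maps.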